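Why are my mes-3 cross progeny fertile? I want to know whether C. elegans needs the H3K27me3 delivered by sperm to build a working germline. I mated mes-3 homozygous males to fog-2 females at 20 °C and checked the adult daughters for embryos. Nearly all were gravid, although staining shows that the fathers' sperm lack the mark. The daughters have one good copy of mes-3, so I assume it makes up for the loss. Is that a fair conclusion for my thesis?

Best answer: Look at the mothers before crediting that good copy. This sterility reportedly requires mothers that are both mes-3/+ and homozygous for fem-2(ts), and yours are neither. With those mothers, even heterozygous daughters are mostly sterile, so zygotic MES-3 protects only modestly.

Run the following cross beside yours.

1. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C as the source of both parents.
2. Move L4 hermaphrodites to 24 °C. Use their GFP-positive daughters as mothers, after confirming that they cannot self.
3. Raise males at 15 °C. GFP-negative sons of heterozygotes supply unmarked sperm, and their GFP-positive brothers supply control sperm.
4. Mate and rear the offspring at 15 °C.
5. Score adult hermaphrodites in at least three independent experiments, comparing sperm types within each offspring genotype.

Expect mostly sterile daughters from unmarked sperm and few from controls. Once you see that, change the feminizing mutation and rearing temperature one at a time, keeping the mothers' temperature history fixed. That check matters because the background requirement was reported without comparative data. In your thesis, attach the maternal genotype and temperatures to each conclusion.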